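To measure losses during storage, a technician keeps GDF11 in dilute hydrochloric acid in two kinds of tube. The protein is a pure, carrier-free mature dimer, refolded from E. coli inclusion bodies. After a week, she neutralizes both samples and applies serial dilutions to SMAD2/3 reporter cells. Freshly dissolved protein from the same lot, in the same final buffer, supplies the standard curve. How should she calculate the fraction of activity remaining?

A SMAD2/3 reporter responds to several related ligands without distinguishing them. Its reading therefore represents E = (G + H)/D, with G the GDF11 activity, H the host activity and D the dilution factor.

In partly purified mammalian medium, acid can unmask H, calling for a selective antagonist, an acidified mock and confirmation by protease activation. This protein came from bacteria, which make no TGFβ or activins, so H = 0 and G = DE.

She can interpolate unsaturated wells directly, multiply by D, and divide by the starting concentration to obtain each tube's recovery.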